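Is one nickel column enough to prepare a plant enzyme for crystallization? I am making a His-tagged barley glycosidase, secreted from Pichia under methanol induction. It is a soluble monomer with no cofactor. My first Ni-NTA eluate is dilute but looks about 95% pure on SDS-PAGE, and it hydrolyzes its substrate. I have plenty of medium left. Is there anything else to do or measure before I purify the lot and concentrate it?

Take a full absorbance spectrum before trusting that 95%. Your gel compares proteins with one another, whereas methanol-grown Pichia can also contribute a yellow pigment that adheres to the product. It is easy to overlook in a dilute sample. Blank with elution buffer and look for a broad rise near 400 nm. Your enzyme has no colored cofactor to confuse the reading, so if 350–500 nm is empty in a concentrated aliquot, carry on.

If you see that rise, more imidazole or salt is unlikely to help. The color also survives ammonium sulfate precipitation, and charcoal can take most of your protein with it. The best thing to try is LDAO (lauryldimethylamine N-oxide) on the column. Get that exact detergent, since Triton X-100 does not touch the pigment.

Make buffer A from 20 mM Tris and 150 mM NaCl at pH 8.0, then do this:

1. Dialyze some medium against PBS and divide it between two small Ni-NTA columns.
2. Give each 20 bed volumes of A with 20 mM imidazole.
3. **Give one 20 bed volumes of A with 1% LDAO**, and keep what drips through. Give the control A alone.
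4. Rinse each with 30 bed volumes of A.
5. Elute both using A with 300 mM imidazole.

Bring the eluates to the same protein concentration and rescan. The treated one should have no color and no detectable absorbance across 350–500 nm.

This decolorizes nanobodies with no obvious drop in yield, but it is not established for enzymes like yours. Compare specific activities, and put the LDAO fraction on a gel to see whether any enzyme came off. If activity is down, test 0.1–0.5% LDAO, checking by spectrum whether the weaker wash still works. Failing that, try hydrophobic interaction chromatography, or cation exchange if the enzyme tolerates a pH below its pI. Since detergent can affect crystallization, measure LDAO carryover before setting up drops.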